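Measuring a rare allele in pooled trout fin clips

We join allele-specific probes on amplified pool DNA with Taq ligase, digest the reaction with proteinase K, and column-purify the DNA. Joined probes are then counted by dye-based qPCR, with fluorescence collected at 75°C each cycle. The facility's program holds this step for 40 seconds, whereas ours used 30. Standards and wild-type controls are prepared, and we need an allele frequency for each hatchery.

1. Check whether active ligase is present during reading. When it is, longer holds can apparently add false joins even above probe Tms, so reads should be minimal. Here digestion and purification have already removed it.
2. Use the facility's 40-second program, since the extra time cannot cause ligation.
3. Run standards and wild-type controls alongside the pools, so that all share the same conditions and background from the earlier ligation is measured.
4. Fit Ct = a + b × log10(frequency), and report 10^((Ct − a)/b) as usual for pools within the quantifiable range.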